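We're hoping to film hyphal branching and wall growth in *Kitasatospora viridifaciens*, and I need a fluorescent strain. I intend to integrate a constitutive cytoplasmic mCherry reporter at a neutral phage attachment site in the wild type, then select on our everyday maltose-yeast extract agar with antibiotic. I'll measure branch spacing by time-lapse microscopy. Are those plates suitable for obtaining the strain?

Use your everyday agar with the antibiotic. Special selection becomes relevant when you remove a wall synthesis gene: *murG* deletions in this species are missed on routine plates but recovered on high-sucrose L-phase medium, and they then grow normally on routine plates. Your reporter goes into a neutral site and leaves every wall gene intact, so you have no wall mutant to recover. Pick several resistant colonies, confirm integration by PCR, check their fluorescence, and start filming with a clone that grows like the parent.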